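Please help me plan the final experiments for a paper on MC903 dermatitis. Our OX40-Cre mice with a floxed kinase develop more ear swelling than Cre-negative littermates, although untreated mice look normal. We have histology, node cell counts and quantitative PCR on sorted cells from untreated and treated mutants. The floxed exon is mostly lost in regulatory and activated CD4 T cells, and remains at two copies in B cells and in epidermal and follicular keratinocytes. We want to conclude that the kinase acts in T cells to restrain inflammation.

A hasty review would reject your conclusion on the name of the driver alone and cost you months of transplantation. OX40-Cre does recombine widely in epidermis and hair follicles, and whenever the target allele is lost there, intact mice cannot distinguish T cell effects from keratinocyte effects. Floxed alleles differ in sensitivity, though, and yours stays intact in both keratinocyte populations, before and during inflammation. That explanation is therefore absent, and the ordinary littermate comparison is appropriate.

I would finish the work as follows.

1. Continue breeding with one maternally inherited Cre copy, because recombination is frequent in the male germline. Screen Cre-negative littermates for a deleted allele as part of routine genotyping.
2. Choose a primary endpoint in advance, such as the change in ear thickness on a fixed day. Set group sizes from the variability you have already seen.
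3. Treat cohoused mutants and littermates, matched for age and sex, with MC903 or vehicle. Add Cre-positive mice with wild-type kinase alleles to control for the knock-in itself.
4. Take caliper readings and score sections without knowing the genotypes. Use the mouse as the unit of analysis, and test whether the response to treatment differs by genotype.
5. Confirm that the kinase protein is lost from the targeted T cells. Count regulatory and effector cells in ears and draining nodes, and measure their cytokine production.
6. Put the sorted-cell PCR in the paper, including both keratinocyte fractions under both conditions, so that readers can see where deletion occurred.

If the mutants again swell more than both control groups, report that the kinase restrains this dermatitis through its action in OX40-lineage T cells. That wording covers regulatory and activated conventional cells, which this driver does not separate. Your keratinocyte result applies to this allele only, so repeat the measurement for any other floxed gene.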